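Someone delivering DNA nanoparticles would naturally assume that an endocytosis inhibitor affects only their entry into cells. Yet pretreatment can also reduce how many attach to the surface, for unknown reasons, so the drop inside overstates the block of entry. In general, a drug that changes an earlier step distorts the apparent importance of its target.

**Exercise**

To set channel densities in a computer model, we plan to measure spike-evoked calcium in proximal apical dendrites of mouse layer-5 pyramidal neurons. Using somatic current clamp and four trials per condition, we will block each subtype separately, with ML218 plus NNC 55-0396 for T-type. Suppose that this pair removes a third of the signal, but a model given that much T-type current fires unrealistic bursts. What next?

**Solution**

Here too, an earlier step goes unmeasured. Particles must attach before entering, and the dendrite must depolarise before calcium flows. The cases share only this logic, but the drug pair is known to be capable of lowering the dendritic spike. That should open fewer channels of other types, so the model has probably been given their calcium as T-type current.

Before retuning it, test whether the blockers have changed the spike and invalidated the subtraction, since this is not consistent across labs. Load the voltage dye JPW1114 for 30 minutes, repatch without dye, and record at the imaging site at 20 kHz for each blocker. If the spike shrinks, treat T-type density as unresolved and try a chemically unrelated drug. Revisit the N-type value as well, because that block can broaden the spike through lost BK potassium channel activation and increase calcium. If it does, repeat it with BK already blocked by 1 μM iberiotoxin, and fit that result with BK switched off in the model.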